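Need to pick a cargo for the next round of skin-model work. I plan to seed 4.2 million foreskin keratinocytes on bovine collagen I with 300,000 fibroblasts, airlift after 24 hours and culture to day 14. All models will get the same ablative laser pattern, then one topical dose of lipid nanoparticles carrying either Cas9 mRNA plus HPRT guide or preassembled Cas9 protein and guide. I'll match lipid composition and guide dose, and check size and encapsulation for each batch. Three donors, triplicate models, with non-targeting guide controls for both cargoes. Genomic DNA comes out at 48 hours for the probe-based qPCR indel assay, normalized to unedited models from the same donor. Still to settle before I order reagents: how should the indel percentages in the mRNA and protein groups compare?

It helps to follow a particle from the moment you apply it. By day 14 it meets a cornified surface that it can barely cross, so it enters through a laser channel and, over the next few hours, reaches mainly the living cells lining that channel. With similar size and lipid composition, either cargo reaches much the same cells and faces the same inefficient escape from endosomes. Most cells farther away see neither, yet still contribute DNA to your assay.

Once in the cytosol, preassembled Cas9 can enter the nucleus and cut within hours. The mRNA must first be translated while its guide survives unprotected, but each transcript yields many proteins. Could your harvest favour the faster cargo? That would require a lag of a day or more, whereas translation starts within hours. By 48 hours both should have done most of their cutting, and the indels persist after Cas9 has gone. The protein's head start and guide protection also partly offset the mRNA's amplification.

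I also considered whether cultured skin, with its leakier barrier, could distort the comparison. To change the ranking, it would have to favour one cargo inside otherwise similar particles. The laser bypasses the barrier in both groups, and both then meet the same human keratinocytes, so a large selective effect is unlikely. Absolute rates may differ in native skin, but the model is suitable for this choice.

I would expect similar, modest indel percentages in the two groups, as a rough estimate from a few percent to around ten percent, with non-targeting controls at baseline. Access to cells should limit editing more than cargo format does, and a gap of a few points would be hard to resolve with this qPCR assay. Run the comparison as planned, and unless a consistent gap appears, choose on tolerability, cost and ease of formulation.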